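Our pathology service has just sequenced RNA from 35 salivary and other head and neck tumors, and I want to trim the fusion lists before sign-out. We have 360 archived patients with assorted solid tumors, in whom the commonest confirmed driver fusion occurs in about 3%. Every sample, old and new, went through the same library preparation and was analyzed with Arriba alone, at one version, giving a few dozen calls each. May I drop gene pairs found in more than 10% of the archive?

Yes, go ahead. Archive counts become misleading when several callers' results are pooled and a noisy one makes a real fusion look widespread, overruling good evidence from the rest. In that setting you would require agreement before counting. Your archive and new cases come from one caller under the same conditions, so the frequency already describes the program whose calls you are filtering. There are no votes to separate.

Standardize the gene symbols, count each archived patient once per unordered pair, and divide by 360. Remove pairs found in more than 36 patients. That threshold sits comfortably above your commonest driver, which accounts for about eleven.

Keep the ordinary safeguards. Send known pathogenic pairs for review regardless of frequency or read count. For the remainder, remove likely read-throughs between same-strand genes less than 200 kb apart and ask for four supporting reads. Rare false calls will pass a frequency filter, so inspect the survivors before reporting them. Finally, run a few confirmed cases through, leaving each out of the archive count, to make sure their fusions come back.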